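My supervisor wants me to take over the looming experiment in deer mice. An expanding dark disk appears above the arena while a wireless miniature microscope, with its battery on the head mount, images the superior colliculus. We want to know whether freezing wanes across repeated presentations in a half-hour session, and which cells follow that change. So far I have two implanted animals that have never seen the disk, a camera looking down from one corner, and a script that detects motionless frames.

The battery rides on the head along with the microscope, and that is a lot for a small rodent to hold up for half an hour. If an animal parks the assembly against the wall, my script will call it freezing even when it is resting. Rest late in the session could hide the very decline we're after. I can't count on sorting it out by eye, since a frightened animal could hold that same pose.

I know of this only as a qualitative observation in laboratory mice, with no weight cutoff to borrow. So before more implants, I'll habituate our two animals and record thirty disk-free minutes with the scope on and off, repeating across days to learn the normal variation. I'll add a side camera and tally distance moved, time still, and time with the scope touching a surface for support.

If the scope brings propping or excess stillness, I'll cut or counterbalance the weight and try again. Threshold tuning waits until head carriage is normal. If I can't get there, unimplanted deer mice will provide the freezing curve, and I'll align imaging to disk onset, giving up bout-by-bout comparisons.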